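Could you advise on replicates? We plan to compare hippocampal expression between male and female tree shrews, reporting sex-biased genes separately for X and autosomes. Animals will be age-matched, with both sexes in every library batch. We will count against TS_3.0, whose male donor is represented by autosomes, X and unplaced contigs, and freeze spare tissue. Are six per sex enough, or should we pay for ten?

Batch effects are the usual fear, but mixing the sexes in each batch keeps those from posing as sex differences. I am more interested in your categories, which come from a reference with fewer chromosome names than its donor had kinds of chromosome. Sequence with no heading of its own can end up under another, and every sample analysed inherits the mistake, however many you add.

For you, that means Y genes counted as X-linked or autosomal. TS_3.0 has male-only coverage across the first 3.1 Mb of chromosome 26 and at roughly 4.54–6.14 Mb on X. Genes expressed there can look strongly repressed in females, who simply lack them. Ten animals would only make you more confident of that misreading.

Before fixing the number, budget for DNA sequencing from the spare tissue of three animals per sex, at around 15-fold coverage. Scale each to its autosomal depth and compare the sexes along every chromosome and unplaced contig, retaining uncovered sites. Flag female depth under about 30% of male depth as possible Y, and confirm by male-specific PCR. Leave intermediate regions unassigned, since true Y can exceed that threshold. Then remove the misplaced genes from both categories, and choose six or ten by a power calculation for the genes that remain.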